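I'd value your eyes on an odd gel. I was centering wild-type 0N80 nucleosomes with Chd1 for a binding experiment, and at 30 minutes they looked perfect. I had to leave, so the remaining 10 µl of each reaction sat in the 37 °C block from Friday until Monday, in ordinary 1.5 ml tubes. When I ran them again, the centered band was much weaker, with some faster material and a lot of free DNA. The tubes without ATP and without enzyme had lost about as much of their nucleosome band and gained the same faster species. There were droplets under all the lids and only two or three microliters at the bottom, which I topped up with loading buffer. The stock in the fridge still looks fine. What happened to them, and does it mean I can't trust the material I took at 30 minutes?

Your samples partly dried out and the nucleosomes fell apart over the weekend. That gives you no reason to distrust the 30 minute material. The same loss without ATP or enzyme shows that Chd1 wasn't responsible, and the healthy fridge stock points to the incubation.

In a block without a heated lid, water evaporates from the warm liquid and condenses under the cooler cap. Going from 10 µl to two or three concentrated the salt and magnesium three to fivefold. Three days at 37 °C in those conditions encourages H2A/H2B dimers to come off, and released histones stick to the plastic or aggregate, so topping up cannot reverse it. The faster material is most likely hexasomes or other partial particles, and the free DNA is what remains after complete loss. Some nucleosomes may also have slid back toward the end, but that wouldn't explain a new species in controls that were never centered.

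Go ahead with the binding experiment, provided the material you took at 30 minutes was stopped and either used promptly or kept cold. If it has been stored, run a little on a native gel beside the stock and free DNA. A strong centered band with little free DNA is all you need to see. If it has deteriorated, just repeat the 30 minute reaction, since free DNA can distort the apparent affinity. Leftover Chd1 and any competitor DNA used as a quench can also interfere with binding, so purify the centered nucleosomes on a glycerol gradient or preparative native gel if your assay is sensitive to them.

Next time you have to leave, stop the reaction with EDTA in excess of the magnesium and put it at 4 °C in a low-binding tube, without freezing it. For deliberately long incubations, use at least 20 µl in PCR tubes in a cycler with a heated lid, with 0.1 mg/ml BSA to limit losses to the walls.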